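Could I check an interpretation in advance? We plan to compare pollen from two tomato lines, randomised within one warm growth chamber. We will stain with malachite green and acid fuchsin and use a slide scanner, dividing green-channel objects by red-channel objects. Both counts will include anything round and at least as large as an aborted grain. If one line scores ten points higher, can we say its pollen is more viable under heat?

Unequal heating would be most people's first objection, but randomising within the chamber answers it. My concern is that roundness and size are your only evidence of what an object is. In a mixed preparation, incidental material can meet those criteria, and samples containing more of it will seem biologically different. Microscopists sizing pores in gels meet this when trapped droplets are read as walls, creating an apparent difference between recipes.

For your stain, the known example is grapevine. Certain genotypes carry small fuchsin-positive blobs on viable grains, probably expelled cytoplasm, which are detected in green but not red and inflate viability. I can only suspect this in tomato. If one line does it more, though, you could credit it with heat tolerance it lacks.

Look beside the viable grains in raw scans of both lines, and measure grains and any blobs at your scanner's resolution. Give red a minimum area below the aborted grains. Give green its own, just below the smallest viable grains of either line, measured on the heated plants. If blobs caused the gap, it should shrink on recounting. Check each line against manual scoring, and rely on the manual figures if blobs are as large as viable grains.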